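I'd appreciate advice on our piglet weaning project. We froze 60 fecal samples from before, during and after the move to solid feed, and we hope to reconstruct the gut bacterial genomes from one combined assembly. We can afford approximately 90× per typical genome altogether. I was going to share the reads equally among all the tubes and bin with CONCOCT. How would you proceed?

Reads fall on contigs at random, so at 1.5× per tube, rarer genomes leave many zeros and tiny counts. CONCOCT's pseudocounts and logarithms turn these into unreliable profiles.

Since weaning brings transient organisms, keep all 60 tubes and change the binner. Give unnormalized per-tube counts for contigs over 1 kb to MetaGen, whose multinomial mixture makes use of numerous shallow samples. If CONCOCT must stay, sequence 12 contrasting tubes at 7.5× and leave their coverages unmerged.

Experience elsewhere is mixed, so first score both plans on a simulated 90× community.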